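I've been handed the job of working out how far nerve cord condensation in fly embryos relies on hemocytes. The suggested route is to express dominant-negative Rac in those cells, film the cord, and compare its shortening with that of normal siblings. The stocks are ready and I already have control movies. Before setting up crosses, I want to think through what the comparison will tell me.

Where would the cells go? They would sit in the head, still making collagen IV. I should expect herniated guts, warped cords and a worse stall than their absence causes, so I would credit hemocytes with too much.

I need them gone. I'll use a hemocyte-free serpent mutant, check early and late that even the head is empty, and analyze damaged embryos separately. Dependence is one minus the mutant-to-control ratio of fractional shortening. Since the evidence for this bias is sparse, I'll film some Rac embryos alongside and see for myself.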